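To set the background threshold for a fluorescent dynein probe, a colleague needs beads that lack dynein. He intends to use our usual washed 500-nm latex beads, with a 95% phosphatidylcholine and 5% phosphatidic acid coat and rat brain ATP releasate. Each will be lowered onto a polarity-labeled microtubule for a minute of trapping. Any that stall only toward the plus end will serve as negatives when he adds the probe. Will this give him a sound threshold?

No, because many of his negatives will carry dynein. Beads of this kind usually maintain one direction while they stay on a microtubule, but about half show the opposite activity after a single release and return. Any real dynein signal on those beads would be counted as background, raising the threshold and making him miss positives later.

He should revise the selection before adding the probe. After recording a bead, he should lift it away from the microtubule and coverslip, switch off the trap for a moment, and recapture the same bead. After a few seconds, he should record it again on the same microtubule. Minus-directed stalls disqualify it as a negative.

A second plus-directed placement does not establish absence, so surviving candidates need further rounds. The evidence lies in the number of placements, however many stalls each contains.

I recommend setting background with coated beads never exposed to releasate, then comparing probe signals between beads that reverse and beads that stay plus-directed through several placements.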